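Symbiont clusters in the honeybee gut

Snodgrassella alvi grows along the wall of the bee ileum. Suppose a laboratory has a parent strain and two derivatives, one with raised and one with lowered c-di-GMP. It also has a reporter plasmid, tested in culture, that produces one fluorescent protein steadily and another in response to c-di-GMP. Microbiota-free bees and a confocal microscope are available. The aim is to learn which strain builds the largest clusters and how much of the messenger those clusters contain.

Measure clusters in separate bees whose bacteria carry only a plain constitutive label, and accept reporter readings only from strains that reproduce that morphology.

Reporter expression climbs with c-di-GMP, so an identical plasmid is not an identical treatment. The strain that induces it most may form small, scattered groups when it would otherwise build the largest clusters. Both size and signal then describe disturbed bacteria, whichever channel is analyzed. Even a modest signal in culture does not exclude this.

1. Prepare a GFP-only version and a reporter-only version of each strain. Feed equal doses to separate bees and dissect after the same interval.
2. Obtain all sizes and counts from the GFP bees, recording those without clusters as zeros. Assign most bees to these groups, because size differences can be hard to resolve.
3. Compare the two versions of each strain for cluster area, number and compactness. Begin with the strongest inducer. A match in the parent does not clear a derivative.
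4. Resolve any mismatch with a third label, such as constitutive mCherry, to see which construct stands apart.
5. For matching strains, draw outlines in the steady channel and compute (responsive signal − background)/(steady signal − background).
6. For mismatched strains, state that c-di-GMP could not be determined reliably in the bee. Present readings from culture and the feeding solution as indirect evidence.
7. To establish whether a phenotype requires high c-di-GMP, express a phosphodiesterase from another species and look for rescue relative to an empty vector.

The evidence for this interference is narrow and qualitative. Its threshold is unknown, and heavy reporter expression is only the suspected cause. Scattered clusters therefore do not prove high c-di-GMP. If every strain passes the comparison in bees, the reporter can serve for both measurements thereafter.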